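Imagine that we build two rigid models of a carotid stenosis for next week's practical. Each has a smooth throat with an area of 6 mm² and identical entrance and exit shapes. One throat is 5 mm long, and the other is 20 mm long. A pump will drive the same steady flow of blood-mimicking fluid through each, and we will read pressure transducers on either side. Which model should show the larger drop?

Expect the larger drop across the 20 mm throat. Your ordinary reasoning about resistance works here.

There is a neighboring question where it can mislead you. In patients with de novo carotid stenoses of at least half the diameter, longer lesions can show slightly higher Doppler velocities, although you might have predicted slower blood. We don't know that length causes this, and labs get different results, so a clinic should check its own data before correcting grades.

But look at what our instruments read. They measure pressure, and we have fixed both flow and area. Under those conditions a longer narrowing loses more pressure, because the fluid meets viscous friction over a greater distance. Don't expect exactly four times the drop, since the entrance and exit also contribute losses that do not scale with throat length.

So zero the transducers, confirm equal flows, and subtract downstream from upstream pressure at matching positions. Write down the longer model as your prediction for the greater loss.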